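A pharmacologist tagging a protein with a light-activated drug analogue naturally assumes that excess drug will block the tag at every real binding site. With weak, greasy drugs, a real site can stay tagged, possibly because the analogue grips harder. Insist on blocking, and that site leaves your map.

Notice that it was detected. It was lost afterwards, to an admission requirement that genuine cases needn't meet.

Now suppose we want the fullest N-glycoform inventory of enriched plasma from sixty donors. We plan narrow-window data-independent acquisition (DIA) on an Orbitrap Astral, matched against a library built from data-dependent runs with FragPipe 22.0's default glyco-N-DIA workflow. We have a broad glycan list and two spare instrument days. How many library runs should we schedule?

That depends on what stands between being identified and being in the library. Whenever admission requires a property that some true cases lack, repetition just rejects the same class again.

Here the identified glycopeptide is our tagged site, and library export is our blocking test. You couldn't guess its requirement: this workflow exports only glycans with an identifier in UniMod, a catalogue of modifications. Expect to lose nearly half your identifications. Plasma will look less varied than it is, however many runs or candidate glycans you add.

So don't book those days yet. For the inventory, search the DIA spectra directly in Byonic, which calculates precursor mass and charge from the MS1 survey scans. Allow two precursors per scan and filter each run to a 1% false discovery rate. DIA-Umpire followed by MSFragger gives about a quarter as much, and MSFragger treating the files as data-dependent gives almost nothing. Spend the spare time on DIA technical replicates, and require repeat detection.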